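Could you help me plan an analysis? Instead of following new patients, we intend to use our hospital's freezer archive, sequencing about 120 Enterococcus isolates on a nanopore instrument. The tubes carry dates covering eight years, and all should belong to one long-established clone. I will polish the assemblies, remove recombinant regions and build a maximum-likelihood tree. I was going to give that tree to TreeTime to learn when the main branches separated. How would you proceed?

A tree built under the usual reversible substitution models has no inherent root, whichever instrument reads the DNA. Without an outgroup, your dating program must place it. TreeTime does so by root-to-tip regression, and misplaced roots make it fail diagnostics roughly 20-40% of the time on simulated strict-clock trees from constant-size populations. Those trees are free of reconstruction error, so better polishing would not remove this problem.

First, give your tree and tube dates to LSD, BactDating or treedater, and let it handle both rooting and dating. Their failure rate in those conditions is about 5% or less, though your archive's fit needs its own check.

Second, run posterior predictive and residual checks in DiagnoDating. Use posterior or pseudo-posterior trees for residuals, as point estimates can be wrongly rejected.

Third, run TreeTime with its own root and again with the new root fixed, changing nothing else. Compare root positions, diagnostics and split dates. If only its own root fails, rooting is the likely culprit, and you should work from the fit that passes.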